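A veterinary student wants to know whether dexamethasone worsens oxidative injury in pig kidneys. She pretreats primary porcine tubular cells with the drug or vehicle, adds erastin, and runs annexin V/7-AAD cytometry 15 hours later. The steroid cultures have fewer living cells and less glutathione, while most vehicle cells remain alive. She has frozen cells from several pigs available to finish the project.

**Question 1. Can she predict that the steroid cultures will also be worse off later that day?**

She cannot, because glutathione describes only the defense against lipid peroxidation, and ferrous iron drives the attack. Dexamethasone can also induce ferritin through the glucocorticoid receptor and shrink the labile iron pool. Cultures that begin dying sooner can therefore be overtaken by their controls within hours. This behavior is known from a single human line, so she must find out whether pig cells share it.

**Question 2. Which experiment would settle the matter?**

She should leave pretreatment unchanged and sample every few hours, from the first deaths until the controls are largely dead. Taking cells negative for both stains as alive, she calculates, for each pig and time, R = live fraction with steroid and erastin / live fraction with vehicle and erastin. A reversal requires a treatment-by-time interaction, with R clearly under 1 early and over 1 later. A return to 1 means only that controls caught up. Averaging over time could cancel two real effects.

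**Question 3. If a late advantage appears, how should she verify and explain it?**

She first checks that LDH release and C11-BODIPY oxidation are lower and that ferrostatin-1 and deferoxamine prevent death. Any decline in a group's cumulative death calls for a search for regrowth or cell loss.

Next she pairs early and late glutathione readings with ferritin heavy chain and labile iron, including cultures given only steroid. She reads iron immediately, without washing, after 30 minutes in serum-free medium containing 1 µM FerroOrange. High ferritin can coexist with sensitization, so it does not prove protection.

Finally, she varies the dose, silences the receptor, and tries other inducers, remembering that a negative RSL3 result excludes little. Iron repletion or ferritin knockdown tests causation. Claims about living pigs would need separate measurements of injury, renal function and inflammation.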